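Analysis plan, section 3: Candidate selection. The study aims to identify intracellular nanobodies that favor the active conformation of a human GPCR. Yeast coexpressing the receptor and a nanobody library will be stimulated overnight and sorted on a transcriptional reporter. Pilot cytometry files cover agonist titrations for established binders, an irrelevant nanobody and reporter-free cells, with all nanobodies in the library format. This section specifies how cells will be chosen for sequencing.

Gate direction will come from background-subtracted binder-to-control ratios, calculated separately at zero and maximal agonist. Occupying the G protein pocket does not guarantee inhibition: apparent chaperoning of receptor to the surface can outweigh competition, raising stimulated output twofold to more than tenfold without changing baseline. If benchmarks enhance, we will collect bright stimulated cells, then retain those at control baseline without agonist. If they inhibit, we will collect dim cells. Inconclusive ratios will mean keeping both tails separately. Because enhancement evidence is limited, we will recalibrate for each construct.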